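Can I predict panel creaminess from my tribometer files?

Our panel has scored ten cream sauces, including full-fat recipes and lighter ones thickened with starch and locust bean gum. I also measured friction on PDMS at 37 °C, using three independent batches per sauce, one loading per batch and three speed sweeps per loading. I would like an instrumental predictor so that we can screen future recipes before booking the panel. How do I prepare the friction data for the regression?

Build a separate set of predictors for each sweep number, including sweep 1. The first pass measures nearly intact sauce, while later passes measure sauce altered by shear and warmth. Lighter, thickened recipes may undergo the largest fall in friction. The usual cleanup of deleting the first pass and merging the others could thus remove a contrast your panel noticed.

1. For each sauce, speed and sweep number, add the three batches' friction coefficients and divide by three. Keep the standard deviation too.
2. Correlate the ten sweep 1 means with creaminess at every speed.
3. Do the same for sweep 2 and then sweep 3, and plot the three correlation curves against log speed.
4. Choose a promising sweep and speed, fit the regression, and test it unchanged on new sauces.

That last step matters because searching many correlations among ten related recipes can produce an impressive one by chance. A later sweep may well predict creaminess best, but no sweep is established as the best representation of the mouth.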